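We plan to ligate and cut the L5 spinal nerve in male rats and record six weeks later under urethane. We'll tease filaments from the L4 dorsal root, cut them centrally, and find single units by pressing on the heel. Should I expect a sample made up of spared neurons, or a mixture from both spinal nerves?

Best answer: You are assigning signals to a surviving pathway long after cutting its neighbor. That can go wrong when the cut pathway grows back and the measurement collects from both.

The growing back is likely here. Rat L5 axons can bypass a tight ligature as a translucent strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. A dorsal horn response to heel pressure at six weeks could therefore include input from either nerve.

Your electrode, however, is on the L4 dorsal root. Regenerated L5 afferents still enter the cord through their own root, whatever skin they reach, and your central cut excludes anything relayed back out from the cord. Expect L4 units even if L5 shares the heel. Record as planned, and report them as afferents of the spared nerve.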